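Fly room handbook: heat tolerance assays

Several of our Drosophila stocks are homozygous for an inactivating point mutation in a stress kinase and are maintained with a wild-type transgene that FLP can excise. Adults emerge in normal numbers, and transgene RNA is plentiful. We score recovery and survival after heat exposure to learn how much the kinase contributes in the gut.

1. Use FLP-negative heterozygous siblings carrying the transgene as controls, because they retain a native wild-type allele.
2. Score rescued homozygotes separately. Plentiful RNA may give too little protein to compete with inactive kinase during stress, so using these flies as the baseline can hide the kinase's contribution.
3. Pilot both genotypes, with and without FLP, through the whole recovery period, because incomplete rescue may just delay death.
4. Admit rescued homozygotes as controls only if signaling, damage, and survival match the heterozygotes. Check each stock, since this precaution comes from limited work in mice.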